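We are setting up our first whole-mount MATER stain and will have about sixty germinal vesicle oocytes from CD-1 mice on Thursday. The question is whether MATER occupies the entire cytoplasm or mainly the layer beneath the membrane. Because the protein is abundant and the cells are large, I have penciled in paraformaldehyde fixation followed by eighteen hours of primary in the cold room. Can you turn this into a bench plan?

Cut the primary to one hour at room temperature and begin it soon after fixation. Eighteen hours can create the very layer you are asking about, leaving a bright cortex around a dark center. Although this looks like failed penetration, it mainly reflects time spent after fixation, perhaps because loosely fixed protein shifts. Storing unstained cells overnight does it too, and neither warming the long incubation nor adding detergent prevents it.

On Thursday morning, give the fresh oocytes 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100. Rinse three times, five minutes each, in PBS supplemented with 1% BSA and 0.5% normal serum. Transfer them directly to MATER antibody for the hour. Wash, add secondary for another hour at room temperature, wash once more, and mount that afternoon.

Your safe stopping point comes after the primary, when cells can rest in buffer at 4 °C until Friday. Fixation in 10% neutral buffered formalin is a fallback if you cannot avoid a long primary, but the rescue is incomplete and weaker for MATER than for PADI6.

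At the confocal, keep the signal below saturation and take line profiles through each oocyte's widest plane. Calculate mean cortex intensity divided by mean interior intensity, with the nucleus masked. At this stage, the value should be close to one.

This advice rests on few cells and antibodies, and reports from other groups are mixed, so build in your own test. Reserve twenty fixed oocytes in buffer until Friday, then give them the same short stain. An increase in their ratio marks an artifact of waiting.

Finally, verify any cortical layer in paraffin or frozen sections, which open the interior to antibody. An even MSY2 co-stain cannot substitute for this, because MSY2 can look normal while the MATER pattern is badly distorted.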